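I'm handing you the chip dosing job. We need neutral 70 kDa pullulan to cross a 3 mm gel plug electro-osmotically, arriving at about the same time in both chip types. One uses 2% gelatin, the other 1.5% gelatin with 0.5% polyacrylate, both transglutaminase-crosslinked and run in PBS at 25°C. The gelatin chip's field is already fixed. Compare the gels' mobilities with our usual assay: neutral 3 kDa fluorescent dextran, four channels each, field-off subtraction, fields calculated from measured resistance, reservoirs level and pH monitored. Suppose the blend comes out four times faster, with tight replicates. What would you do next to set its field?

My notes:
The tempting move is to divide the gelatin field by four. That works if the dextran ratio also applies to pullulan and lasts for the whole crossing. Pressure flow and electrode losses don't worry me, since the reservoirs are level and the fields come from measured resistance. The pH is monitored, and lowering the field in the same PBS will only reduce heating.

Size is less easily dismissed. Pullulan at 70 kDa is several times wider than the dextran, and the two networks could hinder it differently. Both gels are dilute, so I expect a modest correction, but the small tracer can't tell me how modest.

What bothers me more is what holds the blend's charge in place. Transglutaminase joins glutamine to lysine in gelatin, and polyacrylate has neither. It is merely entangled, with any electrostatic attachment weakened by the salt. It drives flow toward the cathode only insofar as the network restrains it, while the field pulls it toward the anode. It could therefore creep out during dosing, leaving a plug that behaves more and more like thin gelatin. Four fresh channels measured briefly would agree beautifully and still miss that decline. The lower field isn't necessarily protective either, because migration accumulates with field multiplied by time, and I still need 3 mm of travel. Very long chains might stay put, but I haven't been given their length.

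I'll treat a quarter of the field as a starting value and time labelled 70 kDa pullulan across the full plug, alongside the gelatin chip at its fixed setting, imaging the front along the way. A steady lag means I can rescale, whereas progressive slowing means I must tune against total arrival time, or anchor the charge if the front stalls. Each trial gets a fresh plug with the same soak time as the real chips. I'm unsure the loss will be large, but it is plausible enough that I won't fix the field from dextran alone.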